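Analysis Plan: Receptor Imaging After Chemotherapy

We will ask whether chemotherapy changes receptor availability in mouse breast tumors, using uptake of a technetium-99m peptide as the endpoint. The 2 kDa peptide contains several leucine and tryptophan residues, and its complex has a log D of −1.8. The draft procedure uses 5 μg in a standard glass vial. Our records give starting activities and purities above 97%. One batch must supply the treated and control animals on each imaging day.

The natural first step would be to calculate doses from starting activity, purity and decay, keeping peptide to a minimum. However, over four fifths of such a tracer may remain on the glass despite its hydrophilicity. That would leave animals undosed and make uptake based on nominal doses falsely low. This estimate is weakly supported, so we will measure our own loss.

Before enrollment, we will prepare 5, 15 and 30 μg batches in silanized glass, plus an untreated control, with identical volumes and heating. We will count the removed liquid and drained vials. Supply will be multiplied by recovery, defined as decay-corrected activity removed over activity added.

Our provisional formulation is 15 μg (7.5 nmol) with 900 MBq, or 120 GBq/μmol. A pilot biodistribution will bracket this value, because either too little or too much unlabeled peptide can roughly halve tumor uptake. After confirming the formulation at full scale, we will give both groups equal peptide masses and compare percent injected dose per gram, using syringe assays corrected for residue.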